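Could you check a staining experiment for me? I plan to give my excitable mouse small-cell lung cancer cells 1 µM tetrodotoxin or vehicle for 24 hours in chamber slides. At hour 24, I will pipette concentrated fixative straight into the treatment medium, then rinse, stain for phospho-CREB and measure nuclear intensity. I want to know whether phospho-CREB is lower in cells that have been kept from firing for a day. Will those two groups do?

Yes, they will. A day of tetrodotoxin misleads when living cells are washed and then left to grow, because the assay then reports what follows inhibition, and growth can even increase. Your fixative goes in while the drug is still present. By the time you rinse, the cells cannot respond to its removal, so the stain records their state under block. Fix both groups with the same timing, image them with identical settings and compare nuclear intensity across independent cultures. Go ahead with the two groups you planned.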